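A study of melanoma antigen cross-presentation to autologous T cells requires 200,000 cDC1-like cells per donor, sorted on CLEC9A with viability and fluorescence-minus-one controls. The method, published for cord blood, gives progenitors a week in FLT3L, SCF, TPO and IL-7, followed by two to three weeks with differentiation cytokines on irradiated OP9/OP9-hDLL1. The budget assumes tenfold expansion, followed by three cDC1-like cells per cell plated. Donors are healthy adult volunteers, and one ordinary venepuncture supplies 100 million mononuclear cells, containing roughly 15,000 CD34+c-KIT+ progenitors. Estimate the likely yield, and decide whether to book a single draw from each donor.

On the budget's figures, 15,000 progenitors become 150,000 and then give 450,000 cDC1-like cells. That is 2.25 times the requirement, so the culture must deliver at least thirteen to fourteen sorted cells per starting progenitor.

If a sort did show 450,000, could the count mislead? Dead cells and a loose gate are covered by the viability and fluorescence-minus-one controls, while irradiated mouse feeders should neither overgrow nor stain specifically for human CLEC9A. I would largely believe that result.

What if the sort showed very few? The starting count is plausible, since 0.015% of mononuclear cells is reasonable for unmobilized blood. The weaker assumption is that both multipliers carry over from a cord blood method. Adult circulating progenitors generally proliferate less than neonatal ones, and they may differ in lineage output. Sharing CD34 and c-KIT does not make them equally productive, and shortfalls at the two stages multiply.

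How much shortfall can the plan absorb? Merely halving each multiplier gives about 112,000 cells. Threefold expansion followed by one cell per cell plated gives 45,000. These are illustrations, but neither is extreme, and both precede isolation and sorting losses. Even with cord blood performance, recovering 70% at each of those two steps leaves only about 220,000. My planning estimate is therefore tens of thousands to roughly 100,000 sorted cells, with wide variation between donors.

Could a slightly larger draw close the gap? One hundred million mononuclear cells already represents perhaps 50 to 100 mL of blood, and the deficit may be severalfold. Longer expansion risks sacrificing dendritic cell potential. Worse, failure would emerge only after three to four weeks of culture.

I would not book the cohort for single draws yet. Take three adult donors through the whole procedure and count viable cells recovered after sorting. If all comfortably exceed 200,000, book single draws. If they fall short, as I expect, arrange leukapheresis sized from the lowest measured yield per progenitor, which would also supply the autologous T cells.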